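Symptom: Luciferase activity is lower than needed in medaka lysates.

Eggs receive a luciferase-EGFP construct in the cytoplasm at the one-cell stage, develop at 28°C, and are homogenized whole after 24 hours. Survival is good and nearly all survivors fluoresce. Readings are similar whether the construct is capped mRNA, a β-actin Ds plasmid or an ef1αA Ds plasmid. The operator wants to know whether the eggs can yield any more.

Diagnosis: Concluding that the eggs have reached their limit would forfeit roughly two-thirds of the attainable activity. These constructs tie in cytoplasm, but ef1αA alone becomes much more productive in yolk, reaching about 3.5 times its cytoplasmic level.

Remedy: Combine the ef1αA Ds plasmid at 10 ng/µL with Ac mRNA at 100 ng/µL, and place 2–4 nL inside the yolk. Start with five eggs for every four used previously, as mortality rises modestly. Retain the yolk when homogenizing. Support comes from a single strain, so compare sites in yours by lysate activity.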